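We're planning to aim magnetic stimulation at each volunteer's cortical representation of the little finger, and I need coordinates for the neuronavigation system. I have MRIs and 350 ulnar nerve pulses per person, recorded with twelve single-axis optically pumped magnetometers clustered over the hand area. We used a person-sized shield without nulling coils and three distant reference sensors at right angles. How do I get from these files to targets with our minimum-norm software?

Your targets depend most on interference left after reference regression, which can drag a source maximum away from its generator. Include first-order homogeneous field correction (HFC) provisionally. It may cost half your sensor amplitude while still improving SNR and localisation.

1. Notch out mains frequencies, filter at 3–150 Hz and remove bad channels, whose noise HFC would spread.
2. Regress the three references from every scalp channel.
3. Put the n remaining unit orientations in an n × 3 matrix N. Multiply the data by M = I − N pinv(N). Stay at first order, since second order would use up eight of your twelve dimensions.
4. Change the lead field L to ML, so the inverse allows for the lost signal.
5. Epoch, estimate covariances and compute the minimum-norm solution, whitening at rank n − 3.
6. Rerun without HFC on exactly the same channels and trials.
7. At sensor and source levels, calculate SNR = |peak mean − baseline mean| / baseline standard deviation. Use a 3 ms window on the peak near 20 ms and a baseline from −200 to −100 ms.
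8. Retain HFC if SNR improves across volunteers and the maxima fall near the central sulcus, even if the traces are much smaller. Ideally, make this choice on separate trials from those you report.
9. Map the norm of each cortical location's lead field. Export peak coordinates only where this sensitivity is good, because tiny, steady values at the array's edge can look convincing.

Support for this approach comes from limited hardware, which is why you need your own comparison. HFC can do harm when residual interference is slight, or when almost parallel sensors cover a single field lobe. For the hand area's lead field l, check that ‖Ml‖/‖l‖ exceeds the fraction of baseline noise retained. If you switch to a beamformer, compare again, as it may gain nothing.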